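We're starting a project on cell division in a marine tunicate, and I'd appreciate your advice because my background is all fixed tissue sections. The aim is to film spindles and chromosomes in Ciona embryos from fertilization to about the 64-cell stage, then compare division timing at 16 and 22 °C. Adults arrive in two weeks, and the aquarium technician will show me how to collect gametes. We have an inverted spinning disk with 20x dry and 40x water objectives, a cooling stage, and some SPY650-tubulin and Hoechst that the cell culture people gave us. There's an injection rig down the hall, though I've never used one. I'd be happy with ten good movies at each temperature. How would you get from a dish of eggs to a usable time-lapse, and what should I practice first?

I'd start with dechorionated eggs and bath staining. Practice dechorionation first, until most embryos cleave normally, because naked eggs are sticky and fragile.

1. Keep adults under constant light to accumulate gametes, and cross different individuals.
2. Dechorionate eggs in seawater with 1% sodium thioglycolate and 0.05% pronase at about pH 10. Watch closely, then wash thoroughly as the chorions come off. Use agarose-coated dishes and gelatin-coated pipettes.
3. Preload for 30 to 60 minutes, starting with SPY650-tubulin at 1:1,000 and Hoechst 33342 at 0.1 to 0.5 µg/mL.
4. Activate sperm in alkaline seawater, fertilize, note the time, and wash after ten minutes.
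5. Mount in gelatin-coated glass-bottom dishes with dye. At 40x, take stacks every minute with 2 to 3 µm steps, allowing roughly four to six hours.

Hoechst illumination is your likeliest source of damage, so minimize it and compare with unstained, unimaged siblings. If either dye disappoints, get help injecting eggs with H2B and ensconsin reporter mRNAs, allowing several hours for expression before fertilization.

Brightfield at 20x will give you cleavage timing from many embryos even while fluorescence is being optimized. Spread your ten movies over at least three crosses, each represented at both temperatures, and measure temperature in the dish, since the water objective can warm it.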